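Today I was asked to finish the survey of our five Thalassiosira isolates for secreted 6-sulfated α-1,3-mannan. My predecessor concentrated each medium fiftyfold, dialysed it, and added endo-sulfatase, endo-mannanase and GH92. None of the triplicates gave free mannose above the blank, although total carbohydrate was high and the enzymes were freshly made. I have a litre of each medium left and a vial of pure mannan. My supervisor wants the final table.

For now, every row has to read "inconclusive". Dialysis and concentration keep the other exudate polymers with the mannan, and in that mixture working enzymes can do nothing at all. Triplicates would simply fail together, and total carbohydrate says nothing about whether digestion happened. Fucans might be responsible, but nobody has identified the inhibitor and the evidence is only qualitative, so I need my own check.

1. I will load 200 mL of each filtered medium onto an anion exchanger, using more for weak producers. This is the step that matters most. My starting conditions are a 1.35 M NaCl wash and a 2.5 M elution, followed by desalting. Because these isolates are untested, I will first collect salt steps and confirm by acid hydrolysis where the mannose-rich material emerges.

2. I will digest with all three enzymes, each at 0.01–0.1 mg/mL, in 10 mM MOPS at pH 7.5 with 0.5 M NaCl and sea salts for calcium. A matching tube gets heat-inactivated enzymes.

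3. I will measure reducing sugar with PAHBAH. The old readout was a second reason for blank results, since these enzymes release mainly mannose-6-sulfate. Measuring free mannose would require an additional, exo-acting sulfatase.

4. I will subtract the control and convert the signal to mass using digested pure mannan. A known amount run through the column gives recovery, which should be around 80%. Culture concentration is eluate mannan mass divided by (fractional recovery × culture volume).

5. For each negative, I will add equal amounts of pure mannan to the purified sample and to buffer, then digest both. If the sample gains less signal, it needs further cleanup.

Only a purified negative with a good spike response goes into the table as "not detected", with a footnote that differently built mannans could still be present.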